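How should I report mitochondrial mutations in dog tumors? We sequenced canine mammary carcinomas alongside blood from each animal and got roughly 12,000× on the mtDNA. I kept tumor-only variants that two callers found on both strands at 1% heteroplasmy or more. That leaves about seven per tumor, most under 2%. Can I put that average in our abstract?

Reporting seven could overstate the burden severalfold. Systematic errors survive deep coverage, fool both callers, occur on both strands and can miss the cutoff in blood.

Count calls above 5% instead, and plot their substitutions by strand and trinucleotide context. Compare the 1–2%, 2–3% and 3–5% calls with that plot, looking for extra T>G and weaker strand bias. Go lower only if every added bin matches, and label mismatched bins unresolved. The 5% default loses some real mutations and rests on limited human evidence, so let your dogs' own spectra decide.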